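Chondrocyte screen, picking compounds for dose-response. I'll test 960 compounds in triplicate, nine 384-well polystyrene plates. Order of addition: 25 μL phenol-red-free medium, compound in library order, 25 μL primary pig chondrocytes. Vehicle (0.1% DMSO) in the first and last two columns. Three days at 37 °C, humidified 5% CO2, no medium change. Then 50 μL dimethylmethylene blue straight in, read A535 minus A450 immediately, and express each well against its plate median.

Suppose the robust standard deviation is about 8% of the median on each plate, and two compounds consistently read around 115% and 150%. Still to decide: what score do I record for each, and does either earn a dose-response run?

Let's start with what we divide by. Each plate holds 320 compounds, presumably mostly inactive, so its median is a reasonable baseline. That cancels plate-wide differences, but leaves anything peculiar to one well.

Position is one such difference. Library order puts a compound in the same place on every replicate, so an edge effect would repeat. Vehicle occupies the outer columns, although the top and bottom rows remain exposed. Evaporation, however, removes water while leaving glycosaminoglycan behind, and we read vertically through the whole well, so higher concentration and shorter light path largely cancel. Effects of warming or osmolarity on the cells remain. In a humidified incubator, these might plausibly contribute to a 15% excess, but 50% is unlikely and would show up in neighbouring wells too.

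The compound itself is another difference, since it stays in the well. Subtracting A450 removes flat background, but would not cancel a red or purple compound's absorbance. To add half the median signal, it would need to be a strong dye or interact strongly with dimethylmethylene blue. Few library compounds do so at screening concentrations, and cell-free wells in the follow-up will identify one that does.

Now we can score them as robust z values, dividing the distance from the median by the robust standard deviation. We record (115 − 100)/8, about +1.9, and (150 − 100)/8, about +6.3, taking each compound's median across its three plates. Against the usual cutoff of 3, or 124% here, the 150% compound earns a dose-response run, with cell-free wells alongside. The 115% compound falls short, and at most goes on a reserve list. Those percentages describe optical signal, including the dye background, so we would need standards to turn them into glycosaminoglycan amounts.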